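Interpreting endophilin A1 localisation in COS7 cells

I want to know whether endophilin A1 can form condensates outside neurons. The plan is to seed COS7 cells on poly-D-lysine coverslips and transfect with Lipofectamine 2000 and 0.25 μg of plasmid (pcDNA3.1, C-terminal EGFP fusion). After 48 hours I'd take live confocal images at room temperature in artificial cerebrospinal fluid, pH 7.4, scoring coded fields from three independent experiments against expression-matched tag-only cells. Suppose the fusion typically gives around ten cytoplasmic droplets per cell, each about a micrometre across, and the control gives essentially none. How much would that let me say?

What you count is concentrated EGFP, so it helps to follow the fusion from synthesis to bright spot. Once made, it can stay soluble, bind membranes, condense, aggregate or be degraded. Any cleaved EGFP should spread diffusely, and protein delivered to lysosomes largely loses its green signal in the acid, so neither readily gives ten bright bodies. Your control shows that the tag is insufficient by itself. Weak EGFP dimerisation could help an already dimeric protein assemble, but is unlikely to be the main driver.

The more serious alternative destinations are membranes and aggregates. Endophilin's N-BAR domain binds and bends membranes, but that should mostly give tubules, edge labelling, tiny puncta or rings around vacuoles. Aggregates tend to be irregular or to collect beside the nucleus. Scattered, round, evenly filled bodies a micrometre across fit condensation better, although confocal shape alone cannot exclude compact aggregates or vesicle clusters.

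Next, the cells go into room-temperature saline. Live imaging avoids losing or rearranging protein through fixation, but cooling by roughly 15 °C can shift a phase boundary. To account for all the droplets, it would have to carry nearly every positive cell across that boundary, despite the wide expression range of a transient transfection. A change in number is likelier. Finally, counting leaves out soluble protein and unresolved clusters, so ten droplets does not tell you the fraction assembled.

You could say that overexpressed endophilin A1-EGFP forms droplet-like assemblies in non-neuronal cells under your imaging conditions, consistent with condensates and needing no neuron-specific partners. That is a reasonable positive answer to your question. To call them liquid, add fusion events and recovery after photobleaching, ideally at 37 °C. The result would not establish that endophilin condenses at native levels or without help from other cellular components.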